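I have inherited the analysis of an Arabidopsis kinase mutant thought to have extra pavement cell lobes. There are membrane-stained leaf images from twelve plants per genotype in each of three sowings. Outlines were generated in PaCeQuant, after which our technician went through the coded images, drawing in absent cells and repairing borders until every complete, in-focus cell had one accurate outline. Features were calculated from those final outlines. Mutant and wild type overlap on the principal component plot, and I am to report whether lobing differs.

The usual approach is to compare genotypes straight from the feature table, and its weakness is that such a table normally holds only the cells the software managed to segment. When large, heavily lobed cells drop out, a more-lobed mutant is pulled toward wild type, and every later test inherits the loss.

That requires cells to be missing or wrongly outlined, though. Here, every eligible cell received an accurate outline, the work was done on coded images, and the features were calculated afterward. A cell's shape had no bearing on whether it reached my table. Tracing a separate sample would just remeasure some of the cells I already have, so I will go ahead with the ordinary comparison.

1. I will attach genotype, plant and sowing to each row, and decide how large a change would matter biologically before running any tests.
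2. My main measures will be circularity, which is 4π × area / perimeter², and solidity, which is area / convex hull area. Extra lobing should generally lower both. I will also examine area, lobe count and lobe width.
3. I will plot the distributions for each genotype, since a change confined to the biggest cells could barely move an average.
4. I will average each measure by plant and estimate the genotype difference with sowing as a block. Neighboring cells share a leaf, so the plants are my replicates.
5. I will report each difference with its confidence interval. The principal component plot can serve as an overview, but it can conceal a modest shift even in complete data.

If the intervals exclude a meaningful change, I will write that lobing is unchanged within those limits. If they show a shift, I will give its direction and size. If they span both zero and a meaningful effect, I will call the result inconclusive.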